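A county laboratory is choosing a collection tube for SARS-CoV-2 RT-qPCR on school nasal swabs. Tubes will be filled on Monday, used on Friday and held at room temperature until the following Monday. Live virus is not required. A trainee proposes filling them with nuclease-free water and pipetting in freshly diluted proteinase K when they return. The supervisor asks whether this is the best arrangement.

**What might a hastily reported negative get wrong?** It could miss a weak infection whose RNA was degraded by nasal RNases over the weekend.

**When should the enzyme go in?** Add it at filling, at 0.4 mg/mL in 1 mL of water. Fresh dilution is unnecessary because activity persists for about two weeks on the shelf. RNA should then hold for three days, and tubes stay shut during heating at 37°C and then 75°C, each for 30 minutes.

**What remains uncertain?** Any sensitivity gain is unmeasured. Compare paired patient swabs, and validate inactivation with your own heater.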